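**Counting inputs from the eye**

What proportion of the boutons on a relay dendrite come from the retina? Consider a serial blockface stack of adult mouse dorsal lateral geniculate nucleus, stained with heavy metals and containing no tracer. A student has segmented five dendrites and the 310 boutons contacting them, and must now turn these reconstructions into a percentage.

The usual approach counts large boutons with pale mitochondria, but this can inflate the percentage because interneuron dendritic terminals (F2 boutons) can share both features. Search each pale or ambiguous bouton, whatever its size, for incoming synapses. One that receives as well as makes synapses is F2. Follow the rest to their parents, rejecting those from dendrites with presynaptic sites and retaining those from axons with consistently pale mitochondria. Until then, the count is only putatively retinal. Findings differ among laboratories, so record how many pale boutons these checks remove in your stack.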